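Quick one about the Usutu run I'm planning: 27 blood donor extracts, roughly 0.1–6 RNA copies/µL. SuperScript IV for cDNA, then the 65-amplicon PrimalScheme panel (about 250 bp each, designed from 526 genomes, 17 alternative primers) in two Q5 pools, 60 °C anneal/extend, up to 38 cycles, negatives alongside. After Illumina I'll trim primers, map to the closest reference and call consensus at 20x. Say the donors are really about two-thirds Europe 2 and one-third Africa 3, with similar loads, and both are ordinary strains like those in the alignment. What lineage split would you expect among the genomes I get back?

The starting split is about 18 Europe 2 donors to 9 Africa 3. Changing it systematically requires one lineage to pass through amplification and consensus calling more successfully than the other.

Primer mismatch is the obvious route. These lineages differ by only a few percent, so some primer sites will vary, but the panel was designed from 526 genomes, includes 17 alternative primers, and is being used on strains like those in its alignment. Annealing at 60 °C also tolerates most single internal mismatches. Shifting the split from 2:1 to 3:1 would require Africa 3 genomes to be recovered a third less often, which would probably take impairment across many amplicons. An occasional weak amplicon is much more plausible, and it would not prevent lineage assignment. Primer trimming and mapping to the closest reference leave little further room for bias.

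Template scarcity is the larger limitation. Assuming roughly 10 µL of extract enters reverse transcription, each reaction starts with about 1 to 60 copies, before conversion losses and division between two pools. At the bottom of that range, many amplicons will have no template, and neither 38 cycles nor 20x depth can restore it. The weakest samples will give patchy genomes or fail, and isolated variants may reflect early copying errors. However, loads are similar between lineages, so these losses should fall on both alike, and assignment rests on multiple informative sites.

The expected result is therefore about two-thirds Europe 2 and one-third Africa 3, among fewer than 27 usable genomes. If 18 were recovered, for example, the split would be around 12 to 6, give or take a genome or two by chance. With clean negatives, completeness should mainly track viral load, and partial genomes should often still be assignable.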